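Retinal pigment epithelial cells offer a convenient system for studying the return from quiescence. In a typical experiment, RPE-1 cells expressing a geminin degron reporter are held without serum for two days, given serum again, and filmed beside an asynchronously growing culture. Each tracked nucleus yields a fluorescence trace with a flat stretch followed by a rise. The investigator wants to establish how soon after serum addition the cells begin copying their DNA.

The rise marks APC/C-Cdh1 inactivation, and reading it as the start of replication can date entry too early. In the breast epithelial line MCF10A, the events roughly coincide during continuous cycling, yet detectable synthesis lags by about an hour after mitogen starvation. That figure has a narrow basis and an unproven cause, so the lag must be measured afresh in RPE-1 cells.

Film released and cycling wells, add EdU for 10–15 minutes when many cells are entering S phase, and fix immediately. Obtain each onset, t0, from the fit F(t) = a + b·t + c·max(0, t − t0), and retain this detector for all later work. Match stained nuclei to traces and sort them by time since onset into 20–30 minute bins, ideally with over 50 cells apiece. For each condition, the lag, d, is where median EdU climbs lastingly above that of reporter-low G1 cells.

Entry time equals t0 + d − serum addition time. Verify that d is reproducible and near zero in the cycling culture. Examine individual EdU values on a log scale too, because medians conceal early starters.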